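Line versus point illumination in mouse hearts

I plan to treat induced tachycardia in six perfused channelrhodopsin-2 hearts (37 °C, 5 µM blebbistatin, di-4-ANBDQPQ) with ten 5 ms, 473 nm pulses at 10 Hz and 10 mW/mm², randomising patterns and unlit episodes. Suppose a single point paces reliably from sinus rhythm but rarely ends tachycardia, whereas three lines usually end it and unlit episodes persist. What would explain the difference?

If you ended up wrongly crediting channelrhodopsin, the culprit would be something the unlit episodes cannot reveal, namely a direct effect of light that grows with illuminated area. Your train delivers only 0.5 mJ/mm², however. Absorbed within a few tenths of a millimetre, that gives roughly half a degree of warming at most, before perfusion removes any heat, which is far too little to explain reliable capture or termination. The dye will absorb some blue light, but photodynamic injury is cumulative and would not readily produce pulse-locked pacing followed by clean recovery. An opsin-negative heart would confirm this, but I wouldn't expect a surprise.

The other thing your controls cannot separate is geometry from area, since three lines illuminate more tissue than a point. That limits any claim that lines are a specially effective shape, and an equal-area patch or displaced lines would test it.

The likeliest explanation is that the tachycardia is re-entrant and the lines reach enough of its circuit. In sinus rhythm, nearly all the ventricle is excitable between beats, so one point can launch a wave. During tachycardia, that point is often refractory or lies away from the circuit, and pulses at 10 Hz are probably too slow to overdrive it. Three lines are much more likely to depolarise tissue in the excitable gap, so the circulating front collides with evoked waves or meets refractory tissue and dies. Your voltage maps should show that collision or block at the terminating pulse.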